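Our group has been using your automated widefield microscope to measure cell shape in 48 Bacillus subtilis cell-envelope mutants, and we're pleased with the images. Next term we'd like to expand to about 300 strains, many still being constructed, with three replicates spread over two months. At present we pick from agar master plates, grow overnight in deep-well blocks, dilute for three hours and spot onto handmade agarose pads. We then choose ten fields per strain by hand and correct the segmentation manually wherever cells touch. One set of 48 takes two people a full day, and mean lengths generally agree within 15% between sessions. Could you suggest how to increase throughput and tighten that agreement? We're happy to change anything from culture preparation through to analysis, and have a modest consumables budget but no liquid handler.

I'd move to multiwell pads with automated acquisition and segmentation for throughput, and standardise growth state for agreement. B. subtilis length tracks growth rate, so a fixed three hours is probably your largest source of variation.

1. Array the strains as glycerol stocks in 96-well plates and pin from working copies, because ageing master plates invite sporulation and suppressors. Freeze new strains as soon as they are isolated, including tiny colonies, and record passages. Leave room for them, and include four to six wild-type wells and two known shape mutants per plate.

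2. Use one batch of medium throughout. Grow starters overnight at 22 to 25 °C to limit time in stationary phase, then dilute at least 1:200 with a multichannel pipette. Sample at an OD600 of about 0.2 to 0.3, grouping slow growers separately.

3. Cast one 1.5% agarose slab between glass plates with spacers, and spot 0.5 to 1 µl per strain by multichannel. Start with 24 or 48 strains per slab so imaging finishes within about 30 minutes, and spot wild type first and last to reveal drift. If timing is still limiting, fix with formaldehyde, after checking its effect on dimensions.

4. Use saved stage positions and autofocus to take a fixed grid per spot, which also removes selection bias. Aim for 200 to 300 cells per strain.

5. Add a membrane dye such as Nile red or FM 4-64 at about 1 µg/ml, since phase contrast misses septa and chains get measured as single cells. Segment with Omnipose or Cellpose, using your corrected masks for training where the channels match. Then freeze the settings and only spot-check.

6. Run replicates on different days in different layouts, and normalise each strain's median to wild type on the same slab. Repeat some early strains alongside later ones so construction date isn't confounded with session.

Mutants lacking cell-separation hydrolases can become milder within a few passages, even with no suppressor detectable by sequencing. Whether yours will is uncertain, so if you have any, compare growth and chain lengths from the earliest stock and master plate, and array the earliest.

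Pilot this on your existing 48 strains on three days. If they agree with your manual measurements, the full screen is about four plates per replicate, or twelve runs.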